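I could easily have credited the perfused treatment with all the protection. Membrane bulges on antibiotic-treated bacteria can last longer under flow than on still pads, even with nothing protective added. Flow detaches some, and these stop growing towards rupture, which probably explains part of the delay.

My other reading has a similar trap. Dark patches in fluorescent gelatin are supposed to show digestion by cancer cells. But cells depleted of the kinase Pyk2 can rip the coating, probably by pulling harder, and the tears can conceal reduced digestion. Each time, something comes unstuck in the test condition, and the control gives no warning.

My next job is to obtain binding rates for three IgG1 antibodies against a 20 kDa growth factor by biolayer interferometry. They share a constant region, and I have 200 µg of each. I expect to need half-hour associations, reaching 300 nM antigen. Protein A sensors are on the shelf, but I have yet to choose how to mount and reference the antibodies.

With capture, I would again be trusting an attachment under conditions that its control never experiences. Any extra departure would be mistaken for part of the process I am timing. The antibody is my gelatin, antigen exposure is my flow, and a loaded sensor in buffer is my still pad. My error would run downward, though, since lost protein subtracts signal. Curves would flatten prematurely, probably inflating the observed rates.

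The particular fact I need is that antigen binding accelerates the release of certain antibodies from protein A. A flat trace can therefore conceal continued binding balanced by shedding, even beside a stable reference. Sharing a constant region doesn't guarantee shared behaviour, so all three need testing.

For each, I will put equally loaded sensors into 300 nM growth factor, unrelated protein and buffer, and watch the raw traces for up to two hours. Any antibody that declines faster than its reference only in growth factor gets measured covalently coupled to amine-reactive sensors. The others can stay on protein A, provided that a covalent comparison gives the same shapes and constants.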